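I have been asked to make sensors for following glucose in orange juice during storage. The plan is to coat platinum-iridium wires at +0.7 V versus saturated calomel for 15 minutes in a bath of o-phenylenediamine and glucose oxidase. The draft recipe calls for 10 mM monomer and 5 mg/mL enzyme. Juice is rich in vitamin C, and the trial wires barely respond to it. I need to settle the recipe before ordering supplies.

Rejecting vitamin C only tells me that the film has sealed, which happens even at a few millimolar monomer. It may still hold very little active enzyme. I am tempted to think that more enzyme per monomer means better loading, but that ratio is no guide. At 10 mM, I could be getting around a fiftieth of the glucose sensitivity available at 300 mM.

I will therefore start at 300 mM and cut the enzyme to 1 mg/mL, which should cost little or no signal. Laboratories disagree about the monomer effect, so I will also coat several wires with the draft recipe and several with 300 mM monomer and 5 mg/mL enzyme.

For each wire, I will calibrate toward saturation and fit the current density to J = Jmax/(1 + KM/[glucose]). Sensitivity is roughly Jmax/KM, and a low Jmax points to little active enzyme. Then I will divide ascorbate current by glucose current at the concentrations in my diluted juice. The recipe with the lowest ratio is the one I will order for.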